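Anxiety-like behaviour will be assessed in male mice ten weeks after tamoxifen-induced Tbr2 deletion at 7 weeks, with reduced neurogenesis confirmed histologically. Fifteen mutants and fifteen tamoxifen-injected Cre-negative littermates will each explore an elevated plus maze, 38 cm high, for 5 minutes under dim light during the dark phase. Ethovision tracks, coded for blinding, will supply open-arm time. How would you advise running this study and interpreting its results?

The elevated plus maze sets a mouse's urge to explore against its avoidance of exposed places. Less time in the open arms indicates more anxiety-like behaviour, provided the animals move about normally. Dim light and dark-phase testing encourage enough exploration for a decrease to be detectable, and 38 cm is an ordinary height.

The design is sound. Tamoxifen can itself affect behaviour and neurogenesis, but both groups receive it and have ten weeks to recover, so it is an unlikely source of a difference between them. That interval also allows the pool of young neurons to become depleted.

Run the study as planned. Acclimatise the mice to the room, interleave genotypes, keep illumination constant and clean the maze between animals. Start each mouse in the centre facing the same way, and test it only once, because experience of the maze changes subsequent behaviour. Define arm entries and exclusions for falls before decoding the tracks.

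Use percentage open-arm time as the primary outcome, reporting the group difference with its confidence interval and accounting for litter. The same tracks will supply distance travelled and closed-arm entries. Fifteen mice per group gives roughly 80% power for a difference of about one standard deviation, so a null result would leave subtle effects open.

Reduced open-arm time with similar locomotion would support increased anxiety-like behaviour in these neurogenesis-deficient males, while increased time would suggest the reverse.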